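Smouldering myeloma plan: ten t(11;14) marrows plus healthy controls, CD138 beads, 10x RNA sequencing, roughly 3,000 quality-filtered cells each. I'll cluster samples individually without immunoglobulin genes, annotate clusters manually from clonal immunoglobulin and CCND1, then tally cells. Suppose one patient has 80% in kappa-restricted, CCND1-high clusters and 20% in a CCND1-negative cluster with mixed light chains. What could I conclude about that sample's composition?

Let's turn the percentages into cells: about 2,400 look clonal and 600 look polyclonal. Counting error is roughly 1.5 percentage points either way at 95% confidence, so the more interesting question is whether we have labelled them correctly.

Could tumour cells be hiding in the smaller cluster? To move us from 80% to 90%, we would need 300 of those 600 to be tumour. Normal plasma cells run at roughly two kappa to one lambda, so that admixture would push the ratio to about five to one and bring conspicuous CCND1 expression with it. Dropout can hide CCND1 in individual cells, but hardly in hundreds when the clone expresses it strongly. Going the other way, 300 normal cells in the tumour clusters would bring about 100 lambda cells, easily seen because light-chain transcripts are so abundant. A few dozen misplaced cells are plausible, and would move us only a point or two. We also clustered without immunoglobulin genes, so the light-chain pattern is separate support for the split.

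Could ambient RNA fake the mixed light chains? It would be mostly kappa from the dominant clone, at perhaps tens of molecules per droplet against thousands of a plasma cell's own. That won't create a population of convincing lambda cells.

Then we have the denominator. Beads enrich plasma cells many times over, and aspiration, sorting and filtering may recover the two populations somewhat unequally. Even a 1.5-fold recovery bias in either direction would put the original share at about 73–86%, leaving the overall picture intact.

We can conclude that about 80% of this sample's recovered plasma cells belong to the kappa-restricted t(11;14) clone, and about 20% are residual normal polyclonal plasma cells. That is a sound purity estimate for the sequenced CD138 fraction, though it doesn't measure the percentage of whole marrow occupied by tumour.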